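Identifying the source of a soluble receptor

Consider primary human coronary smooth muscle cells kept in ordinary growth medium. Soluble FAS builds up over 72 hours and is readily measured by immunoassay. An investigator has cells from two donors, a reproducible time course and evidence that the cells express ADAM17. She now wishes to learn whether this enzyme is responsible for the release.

The customary test is to add BB-94 or GM6001 and reject ADAM17 if release continues, but this can give a false negative. Slow, unstimulated shedding may largely survive high doses, replaced daily, while still depending on ADAM17. The cause is unknown, and the evidence covers one substrate in one cell type.

Stable knockdown should therefore decide the question. Introduce two independent lentiviral shRNAs into separate cultures, with non-targeting, empty-vector and untransduced controls. Allow 48 hours each for expression, puromycin selection and recovery. Condition fresh medium for 72 hours, confirming depletion by western blot before and afterwards. Across both donors and at least three biological replicates, normalize soluble FAS to cell number and calculate the reduction as 1 − (knockdown ÷ non-targeting control).

For support, compare adenoviral TIMP-1, TIMP-2 and TIMP-3 with empty virus, titrating the dose and monitoring caspase-3 for apoptosis. A response confined to TIMP-3 fits ADAM17.

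A reduction with both shRNAs shows dependence, though not direct cleavage. Rejection requires strong depletion, unchanged shedding and a confidence interval that excludes a meaningful decrease.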